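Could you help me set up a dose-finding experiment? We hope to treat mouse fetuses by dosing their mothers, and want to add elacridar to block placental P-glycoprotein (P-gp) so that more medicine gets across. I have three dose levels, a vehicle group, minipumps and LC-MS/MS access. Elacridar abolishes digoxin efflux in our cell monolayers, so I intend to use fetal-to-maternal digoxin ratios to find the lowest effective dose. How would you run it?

Change your probe to paclitaxel, or you may reject a dose that works. The mouse placenta has two syncytial layers, with P-gp on the membrane of the second that faces the first. Gap junctions join their cytoplasms, and digoxin seems to slip through without meeting the pump. Your monolayers cannot reveal that route.

1. Select by width and permeability. Paclitaxel crosses membranes readily, and its minimal projection diameter of 1.6 nm exceeds the roughly 1.4 nm pore. Digoxin is poorly permeable and measures 1.3 nm. Molecular weight is an unreliable guide.

2. Work out your window. The fold change is R/[1 + a(R − 1)], with R the knockout-to-wild-type ratio for steady-state plasma and a the fraction of activity left. For day 17.5, plan on R near 7.5 for paclitaxel and 1.4 for digoxin. Blocking 80% should roughly triple the first ratio while lifting the second by only 30%.

3. Infuse paclitaxel subcutaneously, starting at about 3 µg/h for 48 hours. Verify the plateau with and without elacridar. Control fetal plasma will hold just a few percent of the maternal concentration, so aim to quantify 0.2 ng/mL.

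4. Collect plasma from every group on day 17.5. Fetal albumin roughly triples over the preceding two days, so timing matters. Avoid whole-fetus homogenates, which also reflect P-gp in fetal tissues.

5. Run equilibrium dialysis in each group. Multiply the total ratio by the fetal unbound fraction over the maternal one. Expect roughly 0.20/0.07, but use your own values.

6. Include knockouts, if available, to define full inhibition, and quantify MDR1A and MDR1B in the labyrinth. Choose the lowest dose that approaches the knockout ratio. That ratio can stay below one, possibly because of other transporters.

The size rule rests on few drugs and the bypass is unproven, so let your knockouts confirm the window. Do not carry these effect sizes over to humans, whose placenta has one syncytial layer.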